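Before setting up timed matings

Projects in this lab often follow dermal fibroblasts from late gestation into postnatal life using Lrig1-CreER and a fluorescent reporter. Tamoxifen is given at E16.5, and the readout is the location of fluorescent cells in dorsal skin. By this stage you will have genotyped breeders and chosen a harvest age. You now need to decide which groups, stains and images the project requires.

1. Reserve one litter for a trial induction. Even 25 μg/g tamoxifen with tdTomato needs its efficiency confirmed.
2. Plan to image down through the fat. Cropping to the supposed upper lineage territory loses real signal: efficient recombination marks many dermal sheath cells, fibroblasts of the reticular layer and occasional Sca1+ cells beside adipocytes, as well as upper structures. Label concentrated in arrector pili and dermal papillae suggests sparse recombination.
3. Breed uninduced controls, because deep dermis is not a valid internal blank.
4. Give every treatment an identically induced vehicle group, since depth alone proves neither migration nor altered fate. Include E16.5 Dlk1-CreER animals when lineage separation matters.
5. Order antibodies by harvest age. CD26 identifies papillary cells in neonates but loses that specificity in adults, when Sca1 replaces Dlk1 for lower dermis.
6. Schedule harvests at one hair cycle stage, because Lrig1 expression fluctuates.
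7. Prepare a sheet for each mouse, recording the fluorescent percentage of PDGFRα+ cells by compartment. List sheath cells and mature adipocytes separately to avoid blending populations. Always fill in the reticular row, particularly for pups, where evidence is thinnest.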